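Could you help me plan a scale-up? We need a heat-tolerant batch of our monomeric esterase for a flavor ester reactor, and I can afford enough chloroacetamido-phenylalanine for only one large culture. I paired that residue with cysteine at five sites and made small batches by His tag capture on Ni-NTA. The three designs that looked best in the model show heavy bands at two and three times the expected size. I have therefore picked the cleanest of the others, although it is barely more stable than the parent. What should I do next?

Hold the large culture, because you may have excluded your best enzyme. With this electrophile, His tagging and nickel purification can yield oligomers even where the staple is well placed.

1. Put a TAA stop ahead of each C-terminal tag, or delete the tag if it is N-terminal, and repeat the small cultures. Protease removal may come after chains have joined.
2. Purify by ion exchange suited to the esterase's isoelectric point, near pH 6 if tolerated, to slow thiol reactions. Watch for amber-truncated chains.
3. Leave the pools overnight near pH 8.5 to finish stapling, then return them to neutral buffer.
4. Compare monomer and dimer on a gel, and look for the 36 Da loss on closure. Remove leftover dimer by gel filtration.
5. Choose by melting temperature and activity under reactor conditions, since a staple can cost most of the activity.
6. Size the large culture from the winner's untagged yield, and use that same purification.

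Evidence for the tag effect is limited to myoglobin, so run your old preparations alongside to see whether it applies to your esterase.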